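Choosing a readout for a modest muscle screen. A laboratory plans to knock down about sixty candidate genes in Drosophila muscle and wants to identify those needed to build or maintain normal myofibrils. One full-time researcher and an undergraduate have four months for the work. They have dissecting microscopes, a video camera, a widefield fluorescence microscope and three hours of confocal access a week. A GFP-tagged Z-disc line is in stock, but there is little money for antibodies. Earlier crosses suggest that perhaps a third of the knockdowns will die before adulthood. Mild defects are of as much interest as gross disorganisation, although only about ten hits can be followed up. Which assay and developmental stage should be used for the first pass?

I'd screen third-instar body-wall muscles by widefield imaging of the Z-disc GFP. This needs no antibodies, includes most knockdowns that die before adulthood, and reveals structural changes too mild to affect crawling or flight.

Combine the reporter with Mef2-GAL4, allowing four to six weeks to build the stock and pilot it with a control RNAi and a known positive, such as sallimus knockdown. Then run ten to fifteen crosses weekly at 25 °C, with controls in each batch. Immobilise about eight larvae per genotype with a few seconds in 60 to 65 °C water, checking in the pilot that the GFP pattern survives, and promptly image the same muscles at 20x. Score coded images for Z-disc alignment, splitting, aggregates and detachment. Examine earlier lethals as late embryos or first instars. If imaging through the cuticle is too hazy, use fixed fillets.

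Let the siblings develop, recording the lethal stage and testing survivors for flight at about one and three weeks. This cheaply catches some adult-specific and maintenance defects. Spend the confocal hours confirming the best fifteen or so, then choose ten, favouring those reproduced by a second RNAi line.

If flight muscle is the real interest, use Act88F-GAL4 and image adult hemithoraces instead. That avoids most lethality and offers very regular sarcomeres, but needs more dissection and confocal time.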